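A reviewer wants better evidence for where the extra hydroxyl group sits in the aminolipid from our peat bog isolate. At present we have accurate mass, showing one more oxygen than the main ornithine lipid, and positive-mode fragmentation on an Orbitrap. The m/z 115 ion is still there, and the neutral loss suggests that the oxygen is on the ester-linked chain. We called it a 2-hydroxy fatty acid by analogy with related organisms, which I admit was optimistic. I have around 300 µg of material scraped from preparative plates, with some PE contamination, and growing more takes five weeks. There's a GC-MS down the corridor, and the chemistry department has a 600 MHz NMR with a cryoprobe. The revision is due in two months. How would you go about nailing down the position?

I'd release the ester-linked chain and run it by GC-MS as the trimethylsilyl (TMS) ether of its methyl ester. Fragmentation locates the hydroxyl, and you need only a fraction of your material. Start another culture today as insurance.

1. Buy 2-hydroxy and 3-hydroxy standards of the chain length indicated by your neutral loss, and practise the whole procedure on them.

2. Check the PE by negative-mode LC-MS/MS, because it can carry 2-hydroxy acids too. If it does, repurify your lipid first. In the same session, fragment the hydroxy fatty acid anion from your ornithine lipid. Loss of 46 supports 2-hydroxy, whereas m/z 59 suggests 3-hydroxy.

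3. Treat 30 µg with 0.2 M sodium methoxide in methanol for 30 minutes at 37°C, neutralise and extract into hexane. These mild conditions leave the amide intact, so its 3-hydroxy acid won't confuse the result. Process a blank plate scraping and the main ornithine lipid alongside.

4. Dry thoroughly, heat with 30 µL of BSTFA containing 1% TMCS at 60°C for 30 minutes, and inject splitless on a 5% phenyl column.

5. Look for a strong M minus 59 ion for 2-hydroxy, or a strong m/z 175 for 3-hydroxy. A hydroxyl further along gives a pair of cleavage ions that locate it. Confirm by co-injection, remembering that branched chains elute earlier than straight ones.

A matching spectrum and retention time, together with your neutral loss, should satisfy the reviewer. If the result is ambiguous, take the remainder to the NMR in a 3 mm tube, using 2:1 deuterated chloroform and methanol. Proton, COSY and HSQC spectra are realistic, although HMBC may be marginal, and you should remove the PE first because its glycerol signals crowd the relevant region. You can recover the sample afterwards.

If neither settles it in time, call it an ornithine lipid hydroxylated on the ester-linked chain, with the position undetermined.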